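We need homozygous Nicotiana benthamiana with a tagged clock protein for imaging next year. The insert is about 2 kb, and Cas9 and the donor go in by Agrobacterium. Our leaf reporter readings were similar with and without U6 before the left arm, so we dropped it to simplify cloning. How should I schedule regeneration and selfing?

A donor's promoter can be useless at one end yet raise knock-in severalfold at the other. Dropping it could leave you nothing to self, so schedule one more leaf assay first. Put U6 outside the right arm, reading back through the insert, and run it beside both existing donors with identical nuclease and guides. Divide day-two signals by the promoterless signal across at least three independent experiments, then regenerate from the best. Support for the right end is limited, and this checks it at your locus before you commit months.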